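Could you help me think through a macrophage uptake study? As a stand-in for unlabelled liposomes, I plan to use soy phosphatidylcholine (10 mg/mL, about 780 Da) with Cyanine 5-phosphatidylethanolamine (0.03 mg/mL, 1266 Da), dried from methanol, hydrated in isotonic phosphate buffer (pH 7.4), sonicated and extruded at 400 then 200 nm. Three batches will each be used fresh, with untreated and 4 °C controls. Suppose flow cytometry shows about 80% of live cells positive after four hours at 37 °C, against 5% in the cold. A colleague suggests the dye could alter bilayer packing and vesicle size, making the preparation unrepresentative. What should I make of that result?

A headgroup-labelled phospholipid sits in the bilayer with its dye at the surface, and its effect on packing depends on its mole fraction. You have about 12.8 mM phosphatidylcholine and 24 µM label, which is roughly 0.18 mol%, or one molecule in 540. Your colleague's concern would deserve attention at several mol%, but this is too little to change appreciably the packing of an already fluid soy lipid bilayer. Vesicle size will be set mainly by the final 200 nm extrusion, so the preparation is a reasonable stand-in for unlabelled liposomes.

The result would mean that about four in five live macrophages acquired detectable liposomal lipid within four hours. Cooling largely stops endocytosis while still allowing surface binding, so the fall to 5% supports active internalisation as the main source of the signal. Set the positive gate using the untreated cells, and report median fluorescence alongside percent positive for each of the three batches, since the median reflects how much a typical cell took up. You can go ahead with the formulation as planned.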